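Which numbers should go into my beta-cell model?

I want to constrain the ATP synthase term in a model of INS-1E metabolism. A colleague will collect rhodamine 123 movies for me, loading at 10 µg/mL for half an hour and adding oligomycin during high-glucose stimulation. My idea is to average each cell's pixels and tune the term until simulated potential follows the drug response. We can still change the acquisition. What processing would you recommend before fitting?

Take the oligomycin response from a part of the nucleus that mitochondria never enter. That choice matters more than anything in the fitting.

Averaging a cell's pixels works only if quenching keeps mitochondrial light output constant, leaving cytosolic dye as the thing that changes. In INS-1E cells at high glucose, oligomycin reduces that output. The average sinks while the nucleus, which reports cytosolic dye, holds steady. You would be tuning your parameter to reproduce an overall hyperpolarization that never occurred.

Here is the workflow to share with your colleague.

1. Acquire images that distinguish nuclei from mitochondria. Widefield at 60×, NA 1.4 and 0.18 µm per pixel is suitable.

2. Capture a baseline, then glucose, then 2 µg/mL oligomycin, then 1 µM FCCP. Repeat in a second well with vehicle at the oligomycin step.

3. Extract a separate mitochondrial trace so you can see the dimming. A spatial high-pass filter is one option.

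4. Take each pixel's maximum across the mitochondrial movie. Draw nuclear masks only where this projection contains no mitochondria.

5. Apply the masks to unfiltered frames with background subtracted. This eliminates the spurious drop. Export whole-cell means for comparison.

6. Check that glucose sends the nuclear trace down and FCCP sends it up. Otherwise, collect the data with calibrated TMRM.

7. Compare drug and vehicle wells. A greater fall in both nuclear and whole-cell traces supports hyperpolarization, whereas a whole-cell fall beside a flat nucleus does not.

A flat nucleus doesn't show that every mitochondrion held its potential, so apply the result only to your model's overall potential. These intensities also aren't millivolts. Use the verified nuclear trace to constrain the direction of the response, and if the fit requires an amplitude, ask your colleague for calibrated, nonquenching TMRM recordings.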